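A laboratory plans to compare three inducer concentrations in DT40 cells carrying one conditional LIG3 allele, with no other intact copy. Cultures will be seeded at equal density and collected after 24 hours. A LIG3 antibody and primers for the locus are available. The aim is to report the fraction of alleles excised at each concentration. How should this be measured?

Following a knockout by detecting a molecule can mislead when detection substitutes for function. Thus the LIG3 band can outlast extract ligation, which may collapse by days 2 to 3. Evidence from different labs is mixed, so those timing repair experiments should check activity.

That error needs a gap between the thing detected and the thing claimed. Here the claim concerns excision, and the DNA can be counted directly, with no ligation assay. Use ordinary quantitative PCR on genomic DNA, amplifying across one boundary of the deleted segment with primers specific to the unexcised conditional allele, so that excised circles and any disrupted copy are not counted. Normalize to an unaffected locus and to uninduced cells, then subtract the remaining fraction from one for each concentration.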